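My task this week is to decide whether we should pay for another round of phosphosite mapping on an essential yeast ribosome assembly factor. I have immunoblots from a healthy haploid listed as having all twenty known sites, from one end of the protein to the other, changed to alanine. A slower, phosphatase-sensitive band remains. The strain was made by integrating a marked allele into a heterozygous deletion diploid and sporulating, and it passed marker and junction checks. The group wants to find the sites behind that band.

Blots like these come from whatever allele emerged from integration, which took place beside an intact wild-type gene. Recombination or repair could have restored known sites without disturbing marker or junctions. We might therefore pay to rediscover serines we thought we had removed. How often this occurs is unsettled, but checking is cheap.

I will sequence the full gene from the blotted haploid and from descendants of several other transformants, checking all twenty positions, especially the outermost. Mixed peaks would point to an additional wild-type copy. I will also review tetrads for four survivors and 2:2 segregation, and sequence the integrated allele of any parent whose marked spores died.

If known sites repeatedly come back, I will express the complete allele from its native promoter on a centromeric plasmid, obtain deletion haploids carrying it, and confirm its sequence. Wild type goes on the same vector.

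Then I will calculate shifted divided by total signal for at least three independent samples, relative to wild type on each gel. That ratio is only a proxy, but a phosphatase-sensitive shift persisting with twenty confirmed alanines would justify more mapping.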